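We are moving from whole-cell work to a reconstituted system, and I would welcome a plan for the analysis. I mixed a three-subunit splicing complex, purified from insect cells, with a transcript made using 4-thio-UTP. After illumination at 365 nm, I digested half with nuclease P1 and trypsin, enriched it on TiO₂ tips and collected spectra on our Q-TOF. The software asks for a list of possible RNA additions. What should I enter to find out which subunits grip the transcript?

Put C9H12N2O11P2, +385.9916 Da, at the top, followed by C9H11N2O8P, +306.0253 Da. These are the crosslinked nucleotide, after H₂S loss, with two phosphates and with one. A list generated from P1's cleavage rule omits the first, although it can be the main product of your workup. A subunit represented only by that form would appear never to touch RNA.

Try dinucleotides and H₂S-retaining variants in an exploratory run, keeping those with persuasive spectra. They cannot substitute for the diphosphate. Its predominance rests on limited yeast evidence, so see how the forms rank in your complex. Use cleavable adducts, unrestricted residues and two or more missed cleavages.

Insect cells can phosphorylate your subunits, and a phosphopeptide carrying the lighter adduct exactly mimics the heavier one in mass. Run the crosslink search without protein phosphorylation, then require several ions excluding phosphate on serine, threonine or tyrosine. Also give your remaining half lambda phosphatase before digestion. Loss of ordinary phosphopeptides, counted separately, with survival of +385.9916 supports a nucleotide carrying both phosphates.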